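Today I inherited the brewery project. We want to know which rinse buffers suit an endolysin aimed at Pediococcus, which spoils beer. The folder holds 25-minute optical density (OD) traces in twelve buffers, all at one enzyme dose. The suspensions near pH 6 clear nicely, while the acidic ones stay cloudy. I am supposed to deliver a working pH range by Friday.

Lysis often follows an S-shaped curve, and an unfavorable buffer can stretch its flat opening beyond an hour. So those acidic wells might have cleared after the reader stopped. If I rank the existing slopes, I could reject usable buffers.

I'll book the reader for at least three hours, keep the dose equal, start near OD 0.6, read each minute and shake every five. Each buffer needs its own enzyme-free wells, since cells lose turbidity unaided.

After correcting for that loss, I'll fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the top and bottom plateaus, t0 is the midpoint and τ is the width. My table needs two columns, lag (t0 − 2τ) and maximal rate ((A1 − A2)/(4τ)), because starting late and lysing slowly are different problems. Viable counts against controls at one and three hours will show whether killing catches up.

Is three hours enough for this enzyme? The figure has thin support, so I'll keep recording anything unfinished. Wells that never move get "no lysis," with the time and dose attached.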